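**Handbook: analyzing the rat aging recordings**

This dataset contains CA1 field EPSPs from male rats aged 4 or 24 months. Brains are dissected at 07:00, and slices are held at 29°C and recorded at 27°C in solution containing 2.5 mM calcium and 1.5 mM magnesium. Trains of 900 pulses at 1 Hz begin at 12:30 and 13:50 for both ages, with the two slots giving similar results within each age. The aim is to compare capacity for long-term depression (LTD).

1. Read the train times. Within about five hours of dissection, LTD is still emerging, more slowly in aged slices, which can mimic lost capacity. These trains fall at 5–7 hours and the slots agree, so proceed normally.
2. Calculate 100 × (1 − slope 30–40 minutes after the train / baseline slope), because starting responses vary between slices.
3. Average within each rat, because its slices are not independent.
4. Compare the ages and report the confidence interval. Any difference can be read at face value for these conditions, with no rescheduling needed.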